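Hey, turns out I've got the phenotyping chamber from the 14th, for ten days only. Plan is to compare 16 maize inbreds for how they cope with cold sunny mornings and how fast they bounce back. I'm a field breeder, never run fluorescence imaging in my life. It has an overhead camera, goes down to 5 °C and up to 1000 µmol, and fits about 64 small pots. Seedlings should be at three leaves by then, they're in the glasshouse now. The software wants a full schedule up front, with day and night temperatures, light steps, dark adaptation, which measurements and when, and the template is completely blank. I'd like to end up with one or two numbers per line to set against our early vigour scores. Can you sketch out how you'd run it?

I'd run four randomised blocks with one plant per line in each, and measure Fv/Fm, a photosynthetic efficiency score that reads about 0.78 to 0.80 in healthy maize.

Use 14-hour days. Days 1 to 3 are for settling at 25/20 °C day/night and 500 µmol. On days 4 to 6, precede each morning with a 6 °C night, hold that temperature for four hours at 1000 µmol, then finish the day at 15 °C and 500. Return to the settling conditions from the evening of day 6 through day 9, leaving day 10 spare.

Image Fv/Fm daily just before lights on, when the night has provided dark adaptation, using one 0.8 s saturating flash. Add an image after each cold morning, following 30 minutes of darkness. Keep any extra readings at least an hour apart and their dark pauses to about two minutes, since frequent flashes or repeated long dark breaks can stress chilled leaves. The limits for maize are uncertain, so I'd skip extras unless you can first check them against plants measured only before dawn.

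Your tolerance number is Fv/Fm after the third cold morning divided by the day 3 baseline. Recovery is the fraction of that loss regained by dawn on day 7, or day 8 if recovery is slow. Rank-correlate line means with vigour.

Analyse the middle of leaf three, held horizontal at a common height, and water with chamber-temperature water. Test the imaging on day 1, and if edits are allowed, lengthen the cold mornings should the first produce less than a 10% drop.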